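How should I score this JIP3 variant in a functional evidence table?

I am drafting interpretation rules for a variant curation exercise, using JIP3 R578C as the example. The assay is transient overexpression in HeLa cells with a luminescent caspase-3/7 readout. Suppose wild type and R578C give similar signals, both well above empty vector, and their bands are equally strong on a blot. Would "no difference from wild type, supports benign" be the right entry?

No. A wild-type control that kills cells cannot show that a variant is harmless, however well the bands match.

Although HeLa cells have almost no JIP3, they do have its paralog JIP4. Overexpressed wild-type JIP3 causes apoptosis there in a JIP4-dependent way, whereas R578C remains toxic after JIP4 is knocked down. Your comparison hides that difference. Too much combined paralog activity might explain the wild-type toxicity, but this has not been established.

Ask for vector, wild type and R578C to be tested after control siRNA and after JIP4 siRNA. Both caspase activity and viability should be expressed relative to vector given the same siRNA, with blots showing JIP4 depletion and matched JIP3 levels throughout.

If knockdown relieves wild type alone, and a second siRNA does the same, the entry should read "supports toxic gain of function." If the constructs respond alike or vector cells become sick, classification has to wait for inducible or endogenous expression. For the result you describe, enter "inconclusive" and request the knockdown comparison.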